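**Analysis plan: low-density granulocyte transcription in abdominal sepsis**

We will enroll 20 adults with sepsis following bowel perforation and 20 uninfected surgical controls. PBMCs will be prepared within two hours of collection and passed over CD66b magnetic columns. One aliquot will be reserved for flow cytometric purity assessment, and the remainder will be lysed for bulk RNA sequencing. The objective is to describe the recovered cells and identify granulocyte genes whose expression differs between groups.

A CD66b⁺ fraction from septic PBMCs can hold two lineages: CD66b-high CD14⁻CD15⁺ granulocytic cells and CD66b-low CD14⁺CD15⁻ monocytic cells. Total CD66b purity adds them together, so CD14 staining will be mandatory.

Input and eluate will be stained for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Each participant's subset percentages will come from a CD66b/CD14 plot of live singlets, with monocyte scatter retained. Fluorescence-minus-one controls will define positivity, observed clusters will define low and high, and CD15 will serve only as corroboration. Because existing evidence is sparse, we will assume no particular composition in either group.

Differential expression will be fitted twice, as expression ~ group and as expression ~ group + monocytic fraction. We will also plot VCAN and CSF1R against that fraction, since monocytes can contribute disproportionately to RNA. Differences that disappear on adjustment will be flagged as possibly compositional.

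Samples will be reported as PBMC-derived CD66b⁺ cells, with both percentages attached. Assigning a gene specifically to granulocytes will require confirmation in sorted CD66b-high CD14⁻ cells.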